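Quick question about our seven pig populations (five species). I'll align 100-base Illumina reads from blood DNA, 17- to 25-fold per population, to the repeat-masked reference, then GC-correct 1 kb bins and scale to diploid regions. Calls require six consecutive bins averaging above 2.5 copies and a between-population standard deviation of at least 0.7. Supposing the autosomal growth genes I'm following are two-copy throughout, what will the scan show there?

Read-depth copy-number calling was developed largely on human DNA from blood and cell lines, aligned to a good human reference. It relies on a mostly diploid genome, roughly even representation of loci in the DNA, and reads similar enough to the reference to align consistently. Pig blood meets the first two conditions well. Its DNA comes from largely non-dividing leukocytes, so replication timing adds little bias. The third condition is less exact across five species, but these pigs are close relatives and most 100-base reads from unique genic sequence should align.

Uneven coverage is one possible source of false calls. At 17- to 25-fold, a fully unmasked bin receives about 170 to 250 reads, giving counting noise of roughly 0.13 to 0.15 copies, or about 0.06 over six bins. Masking and residual GC bias will increase this, but even doubled noise leaves 2.5 about four standard deviations away. The variability filter is more demanding still: with six populations at two copies, the seventh would have to read nearly 3.9 to produce a standard deviation of 0.7.

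Misalignment is the other possibility. Reads from a paralogue or unmasked repeat could raise local depth, but a contribution shared by all populations would fail the variability filter. Sequence divergence generally lowers depth, which moves a two-copy gene away from the gain threshold. A false call would need a large, population-specific excess sustained over about 6 kb, and nothing described makes that likely.

The growth genes should therefore show essentially flat profiles near two copies in all seven populations, with small bin-to-bin fluctuations, gaps at masked repeats and between-population standard deviations well below 0.7. They will not be called. That result would still leave open sequence, regulatory or small structural differences that this scan does not measure.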